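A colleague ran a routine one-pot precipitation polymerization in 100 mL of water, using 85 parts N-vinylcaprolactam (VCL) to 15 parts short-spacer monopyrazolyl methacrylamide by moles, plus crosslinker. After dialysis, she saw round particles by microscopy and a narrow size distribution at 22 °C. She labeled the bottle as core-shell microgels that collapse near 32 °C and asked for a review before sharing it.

Round, narrowly distributed particles arise both when VCL is incorporated and when a fast comonomer with hydrophobic groups beside the backbone precipitates without it. This recipe favors the latter, so the bottle may contain almost pure comonomer particles that cannot collapse.

Before sharing it, she should assay a weighed, dried portion for comonomer by internal-standard proton NMR, obtain VCL by mass difference, and size the dispersion at 20 and 50 °C. If VCL is lacking, giving it a three-minute head start should reduce the imbalance. A long-spacer pyrazole methacrylate is the better way to match the feed.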